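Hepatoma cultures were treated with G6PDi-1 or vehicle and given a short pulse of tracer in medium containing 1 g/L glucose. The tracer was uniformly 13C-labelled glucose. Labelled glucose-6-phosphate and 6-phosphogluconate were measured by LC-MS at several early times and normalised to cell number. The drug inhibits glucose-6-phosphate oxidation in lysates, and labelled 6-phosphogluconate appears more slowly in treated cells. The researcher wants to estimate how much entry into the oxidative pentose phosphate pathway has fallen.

Labelled product accumulates at its rate of formation minus its rate of removal. An enzyme assay is a guide to formation only insofar as it uses the same substrate.

That condition fails with FDG, whose oxidised products can rise under DHEA or G6PDi-1 even though G6PD knockdown lowers them. Reports on this are mixed, so FDG users should check with FDG-6-phosphate assays and separate G6PD and H6PD knockdowns. Here the label is carbon-13, which leaves the substrate's chemistry essentially unchanged, so the ordinary calculation applies.

Let P be labelled 6-phosphogluconate per cell, E the labelled fraction of glucose-6-phosphate, and v the oxidation rate. Before much label has left the product pool, dP/dt ≈ vE. Integrating gives P ≈ vA, where A is the area under the curve of E against time.

Plot P against A for each condition and fit the initial straight portion, excluding later points where removal bends the curve. The slopes estimate v, and fractional inhibition is 1 − v(drug)/v(vehicle). Read the lower slope as reduced pathway entry.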